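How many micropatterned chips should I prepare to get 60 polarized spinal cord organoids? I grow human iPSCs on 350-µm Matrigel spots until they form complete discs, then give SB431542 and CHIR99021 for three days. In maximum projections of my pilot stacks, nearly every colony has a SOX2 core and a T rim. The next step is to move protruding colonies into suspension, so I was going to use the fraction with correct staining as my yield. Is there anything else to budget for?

Your staining fraction will probably overestimate the supply badly. Complete discs mostly become domes after induction, and domes usually keep the SOX2 core and T rim. Reslice your stacks into side views and count only colonies with a localized outgrowth above a flat base.

Fix the timing before scaling up. Seed aggregates, feed the following morning and inspect that afternoon. Begin once most spots are at least about half covered while Matrigel remains exposed. If they have already closed, reseed more lightly. Give 10 µM SB431542 plus 3 µM CHIR99021 for three days, replaced daily, and most colonies should protrude. Lift those gently without enzymes and keep them singly in low-attachment wells with 20 ng/mL bFGF for six days.

From that new pilot, calculate chips as 60 ÷ (colonies per chip × fraction protruding × fraction of those yielding polarized organoids), rounding up.

The coverage guidance comes mainly from one line, so try roughly 50%, 70% and 90% against a confluent control. Domes have not been shown to be incapable of forming organoids, but I would not budget on them.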